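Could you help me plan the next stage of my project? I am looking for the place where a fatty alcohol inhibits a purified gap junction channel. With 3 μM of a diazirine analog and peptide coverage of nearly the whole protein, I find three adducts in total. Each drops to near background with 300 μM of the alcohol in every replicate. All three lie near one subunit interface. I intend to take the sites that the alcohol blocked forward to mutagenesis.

Go ahead with those sites. With small, weakly binding ligands, choosing by protection can lose a real site, because a tighter probe may resist displacement or share the cavity with the parent. That matters when some adducts persist and you are about to throw them away. All of yours were suppressed, so the filter discards nothing and you have no unresolved candidates to rank.

1. Dock the alcohol and the analog at that interface, using the conformation the alcohol stabilizes. Search one or two helical turns around the adducts, roughly 5–11 Å, since the labeled residues need not touch the alcohol.
2. Choose several side chains that line the predicted cavity, and substitute them individually.
3. Record baseline conductance and gating for each mutant, so that you can recognize a damaged channel.
4. Measure an alcohol concentration-response curve for each working mutant alongside wild type.

When you write this up, report three protected adducts and list the few stretches without peptide coverage as untested.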